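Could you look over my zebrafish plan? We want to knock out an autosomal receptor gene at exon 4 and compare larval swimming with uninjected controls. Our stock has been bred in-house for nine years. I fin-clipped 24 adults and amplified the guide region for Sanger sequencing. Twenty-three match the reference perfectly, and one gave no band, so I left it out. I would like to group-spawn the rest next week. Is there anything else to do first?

Hold the spawning until you have shown that each parent has two intact copies. A chromosome with a deletion covering a primer site contributes nothing to the PCR, so a carrier gives a perfect trace from its other chromosome. Your fish with no band could be homozygous for such a deletion. Carrier parents could put null larvae among your controls, shrinking the apparent knockout effect.

1. Retrieve that fish. From it and all other candidates of both sexes, amplify exon 4, a neighboring exon and an unlinked DNA-quality control. Repeated target failure with a working control suggests a homozygous deletion.

2. If you see that pattern, map the missing region with amplicons along the gene. Confirm it by sequencing cDNA amplified between retained flanking exons, and house affected fish separately as references.

3. Estimate the carriers. With random mating and allele frequency q, homozygotes occur at q² and carriers at 2q(1−q). One homozygote in 24 would put q near 0.2, making very roughly a third of the stock carriers. Finding no homozygotes in so few fish would not clear it.

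4. Do this step even if the missing band was just bad DNA. Measure exon 4 in every founder by quantitative or digital PCR against a single-copy autosomal reference. Keep fish with ratios near 1 and exclude those near 0.5. Validate the assay locally, for example against PCR across a mapped deletion junction. You can also cross a candidate to a deletion homozygote and genotype n offspring. A carrier escapes detection with probability 0.5ⁿ, or 0.4% for eight.

5. Spawn cleared fish in single pairs, and check offspring copy number and swimming before pooling families. After editing, confirm that apparent homozygotes have two copies and that both parents carried the edit, because an edit opposite a deletion also reads as homozygous.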